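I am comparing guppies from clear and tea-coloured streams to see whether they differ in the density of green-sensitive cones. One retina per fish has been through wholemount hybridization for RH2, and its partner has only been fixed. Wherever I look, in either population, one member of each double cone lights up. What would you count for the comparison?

Count double-cone pairs in the retinas that were only fixed. Hybridization seems to dislodge photoreceptors unevenly, which could lower your densities and mimic a stream difference. Your labelling supplies the cells' identity. Once brightfield confirms one positive member per intact pair across regions in both populations, RH2 cell density is simply pairs divided by frame area in the unhybridized partner. Sample about 200 systematic random sites per retina. Little is known about how much is lost in different species, so compare partner eyes regionally to gauge your own shortfall.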